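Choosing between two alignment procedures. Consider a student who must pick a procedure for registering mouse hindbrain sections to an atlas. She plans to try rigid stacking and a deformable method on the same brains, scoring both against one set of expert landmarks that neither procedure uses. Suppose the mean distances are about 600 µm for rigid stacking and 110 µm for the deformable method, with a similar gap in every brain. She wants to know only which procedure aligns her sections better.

Distances scored from hand-placed landmarks always contain some placement error. This matters when registration is so good that the marks supply most of the score. An accurate method then looks worse than it is, and two good methods can look alike. Claims of absolute accuracy or equivalence therefore call for testing annotator and algorithm separately on a simulated stack with known transforms.

Here the procedures differ by nearly half a millimetre against the very same marks. Whatever error the expert made enters both scores, and marks good enough to yield 110 µm with one procedure cannot account for 600 µm with the other. The gap comes from registration. Ordinary target registration error is sufficient for ranking methods this far apart, and a simulation would not change the choice.

The student should calculate each registered mark's distance from its atlas position, average within each brain and present the paired values, labelled as combined annotator and algorithm error. She should then adopt the deformable method.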